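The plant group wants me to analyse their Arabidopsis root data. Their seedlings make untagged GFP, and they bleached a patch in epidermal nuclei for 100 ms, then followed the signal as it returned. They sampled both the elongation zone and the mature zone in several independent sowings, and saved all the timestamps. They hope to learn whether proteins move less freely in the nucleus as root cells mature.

I need to distinguish two possibilities. Most GFP might slow down with maturity, or a few percent might become very slow while the rest is unaffected. A single fitted coefficient can fall in both cases, because molecules that cannot escape the beam take more than their share of the bleaching. Whether free GFP has such a nuclear pool is unsettled between labs, and I will have to check in roots.

My model will use each nucleus's real shape with reflecting edges. It will let molecules diffuse throughout the 100 ms pulse and the pause before imaging, with bleach strength matched to the first frame. Skipping that movement would also bias the coefficient downwards.

I will fit each zone with one population and plot the mean residuals. A second population earns its place only by removing a misfit seen across sowings, probably early in recovery. I can seed that fit with 95% at 50 µm²/s and 5% at 1 µm²/s, vary those guesses, and keep the late frames.

The group will get separate comparisons of fast coefficient and slow fraction, bootstrapped by sowing.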